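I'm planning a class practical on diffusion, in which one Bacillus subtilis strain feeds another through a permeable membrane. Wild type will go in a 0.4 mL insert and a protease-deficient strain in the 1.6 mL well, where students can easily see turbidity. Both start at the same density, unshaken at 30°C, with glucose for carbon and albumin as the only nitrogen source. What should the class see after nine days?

The thing to work out is how many cells will be supplying food and how many only eating it. When a community lives on the products of a secreted enzyme, members that contribute none can hold everyone back. The likely reason is that the suppliers bear the whole expense while losing the nutrients they need to multiply.

Your membrane keeps cells apart but lets digested albumin through, so both chambers count as one population. At equal densities, the non-producer share is 1.6 divided by 2.0, or 80%. The class may well see no measurable growth on either side, and decide that nutrients cannot cross the membrane.

Non-producers at that level can stop even the wild type growing, so reverse the placement. With wild type in the well, they make up only 20%, and both strains should grow well. Students can judge the mutant by sampling the insert.

Do rehearse it, because results from other labs are mixed, and in some organisms mixtures merely lag or even yield more. In the new layout, try 20%, 50% and 80% mutant by changing the inocula, at two albumin concentrations. Include wild type opposite cell-free medium to separate suppression from dilution, and a glutamate set, in which both strains should grow within about three days. Give the albumin plates nine days initially, and keep reading until each levels off before you fix the class timetable.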